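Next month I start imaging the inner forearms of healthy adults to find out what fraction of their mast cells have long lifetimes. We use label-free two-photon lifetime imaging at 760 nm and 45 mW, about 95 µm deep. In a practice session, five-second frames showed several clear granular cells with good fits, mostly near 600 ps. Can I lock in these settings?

**Best answer:** Not yet. Those short-lifetime cells are the easy ones. In living skin they are roughly 2.5 to 2.7 times brighter than long-lifetime cells, although unsensitized cultures suggest the opposite. If five seconds just suffices for them, expect to need about fourteen.

Locate faint long-lifetime cells at that depth, keep the power unchanged, and use 5 seconds × photons needed / their binned photon count. Choose a threshold that retains them. Before committing, try an even longer scan with a lower threshold. A larger long-lifetime fraction means cells were still escaping detection.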